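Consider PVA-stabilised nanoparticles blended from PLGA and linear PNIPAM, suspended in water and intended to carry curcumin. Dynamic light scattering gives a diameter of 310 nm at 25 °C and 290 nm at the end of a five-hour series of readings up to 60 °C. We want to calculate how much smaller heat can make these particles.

Uncrosslinked chains apparently regroup near 32–35 °C, with faster passage producing smaller particles that persist in water. Hot diameter is therefore a function of heating rate r, approximately d = a − b·log₁₀(r). Evidence for this form is limited, so fit your own ramps.

With cold diameter D, the reduction becomes 100 × [1 − (a − b·log₁₀(r))/D]. A small r can thus conceal nearly all the response, despite long holds. Consequently, measure d after jumping directly from 25 to 60 °C at 10 °C/min or more, report the achieved rate, and locate the transition with separate steps.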